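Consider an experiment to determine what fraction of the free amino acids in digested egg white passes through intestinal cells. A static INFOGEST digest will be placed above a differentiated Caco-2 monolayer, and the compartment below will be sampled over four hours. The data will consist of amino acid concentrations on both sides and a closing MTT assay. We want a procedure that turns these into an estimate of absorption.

Most people would begin with a 10 kDa filter, a 1:10 dilution and a viability check. However, what arrives below is the sum of normal transport and leakage through a weakened barrier. That preparation lowers transepithelial resistance, R, within two to four hours, while MTT, which reflects metabolism, usually stays acceptable.

We must first limit the leakage, so we filter at 3 kDa and then dilute 1:10. This preserves resistance better, possibly by retaining bile micelles or enzymes, though that explanation is unproven. Filtration may also remove analyte, so we measure amino acids before and after it.

Next we must detect any remaining damage. Wells start at different resistances, so we take R(t)/R(0). Handling also changes resistance, so we divide by that ratio in medium-only wells washed the same way:

Q(t) = [R(t)/R(0)] ÷ [Rcontrol(t)/Rcontrol(0)].

A barrier can dip and recover, so Q must reach the conventional 0.80 at both two and four hours, with viability at least 80% of control.

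Because results are inconsistent across laboratories and foods, we test this digest on our own monolayers, and calculate absorption once it passes with enough analyte recovered.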